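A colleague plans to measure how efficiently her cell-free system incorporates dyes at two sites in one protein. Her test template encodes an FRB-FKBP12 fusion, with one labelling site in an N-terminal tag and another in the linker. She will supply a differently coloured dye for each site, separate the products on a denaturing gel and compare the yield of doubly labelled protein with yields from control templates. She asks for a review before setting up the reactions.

The plan is sound, and both dyes should stay.

A linker dye does cause trouble when this fusion is used as a rapamycin sensor. For the purified protein in buffer, it lowers the ratio of fluorescence with drug to fluorescence without it, even though double labelling can help antibody sensors. Someone wanting that response should use one N-terminal ATTO520, with FRB first and the linker unlabelled.

Here, however, double incorporation is the quantity being measured. No rapamycin response enters the result, and removing the linker dye would remove the very thing she wants to count. She can proceed in the ordinary way.

1. Translate the two-site template alongside each single-site version and a version with no labelling sites. Keep template amounts, reaction volumes and incubation times equal so that the yields are comparable.
2. Include reactions that omit each dye-carrying tRNA in turn. These reveal any full-length protein made without the intended dye.
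3. Denature equal portions and run them on the same gel, separating full-length product from truncated chains and unincorporated dye.
4. Scan both colours without saturating the detector. Use the single-site lanes to check for signal crossing between channels, and confirm that the two-site product carries both colours.
5. Quantify full-length protein by a method independent of the dyes, such as an immunoblot within its linear range. Band fluorescence alone reflects dye properties as well as protein amount.
6. Express the two-site yield relative to the template without labelling sites, allowing for any product seen in the omission controls. Treat the single-site yields likewise to see which position limits production.
7. Repeat with independent reactions to estimate the variation.

The review requests no change to the construct. She should run the two-site template as designed.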